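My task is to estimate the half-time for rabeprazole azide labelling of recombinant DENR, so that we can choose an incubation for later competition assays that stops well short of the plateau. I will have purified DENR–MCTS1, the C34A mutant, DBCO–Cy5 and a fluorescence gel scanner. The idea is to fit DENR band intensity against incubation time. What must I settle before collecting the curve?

The usual approach is to label, then stop each time point with N-ethylmaleimide (NEM), on the assumption that NEM shuts out the probe. Here it doesn't. Zinc-bound cysteines largely resist it, and DENR labels even in 100 mM. Omitting NEM is no answer either, since I would be fitting weak, diffuse bands with label on MCTS1. With NEM, DENR is stronger and sharper, although I have no figure for how much. Probably it keeps free thiols from carrying off the label by disulfide exchange.

1. I'll take 2 µM probe plus 1 mM NEM, added together for 10 minutes at room temperature, as my starting condition. That is for purified complex. Any later work in live cells gets probe first and block second.

2. I'll settle the order before doing kinetics, because early NEM hasn't been shown to outperform a prompt quench. One gel will compare NEM before, with and straight after the probe, and none at all. Each gets a dye-only partner, since free thiols also react with the dye.

3. I'll click everything with 1 µM DBCO–Cy5 for 2 hours and run it without reductant. I want a sharp DENR band, little MCTS1 signal and almost nothing from zinc-deficient C34A.

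4. I'll then sample at 1, 2, 5, 10 and 20 minutes, adjusting the range if it misses the rise or the plateau. To end exposure, I'll quickly desalt each capped aliquot, keeping the handling time constant.

5. NEM releases zinc over time, and some sites are destroyed within 15 minutes at 2.5–5 mM. To check for a false plateau, I'll hold some complex in NEM for my longest interval and see whether it labels as well as fresh material.

6. I'll subtract dye background, fit the rise and report an apparent half-time with its NEM conditions.

I'll collect the curve with early NEM if that gives the stronger, cleaner band and the site holds up. Failing that, I'll cap immediately after each labelling interval.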